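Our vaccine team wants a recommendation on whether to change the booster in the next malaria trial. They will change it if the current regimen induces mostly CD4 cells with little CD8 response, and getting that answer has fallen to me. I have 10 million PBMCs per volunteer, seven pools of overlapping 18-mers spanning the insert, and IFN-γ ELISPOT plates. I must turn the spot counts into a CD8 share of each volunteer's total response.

Ordinarily I would split each sample, deplete opposite subsets and use one peptide concentration. That wastes half my cells, and the concentration could decide the booster for us. A low dose can hide CD8 responses, while a high one may shrink CD4 counts threefold, making an even balance look like 75% CD8.

So I'll use 3.3 µg/ml per peptide for CD8 and 0.33 for CD4, after a single separation with anti-CD8 Dynabeads (five to ten per expected CD8 cell, 20 minutes, 4°C). The twice-washed CD8 cells can be plated alone on their beads, where they respond much like CD4-depleted PBMCs. CD4 cells stay in the twice-cleared unbound fraction, since capturing them could also cut their counts threefold.

Each fraction goes into 2 ml, giving twenty 100 µl wells. After 24 hours, I'll subtract background, sum the pools and calculate CD8/(CD4 + CD8), with both counts per 500,000 starting PBMCs.

The CD4 losses are poorly pinned down, as is sensitivity to faint CD8 responses. Before recommending anything, I'll titrate both fractions and check bound against CD4-depleted cells in known responders.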